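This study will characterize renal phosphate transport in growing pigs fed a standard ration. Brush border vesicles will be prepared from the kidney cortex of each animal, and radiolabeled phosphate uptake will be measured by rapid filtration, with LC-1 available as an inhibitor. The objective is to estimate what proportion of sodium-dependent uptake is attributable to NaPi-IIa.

LC-1 sensitivity will not be equated with NaPi-IIa, because the compound acts on NaPi-IIb and NaPi-IIc too. It outblocks NaPi-IIa-selective BAY-767 by roughly 20–40 percentage points in vesicles from frozen kidneys of human infants and hypertensive adults in late middle age, and so likely overstates NaPi-IIa there. Whether pigs show this gap will be measured by running both compounds.

Every preparation will supply a vehicle arm, a 100 µM LC-1 arm and a 100 µM BAY-767 arm, all in 1% DMSO. Net uptake will be the 10-second value in 125 mM NaCl less that in 125 mM KCl, at 25°C and pH 7.4. Each inhibitor's effect will be expressed as the percentage of net vehicle uptake lost.

The LC-1 outcome will estimate combined SLC34 activity. The BAY-767 outcome will bound NaPi-IIa from below, on the unverified assumption that it is selective in pigs at this concentration. Their difference will be tabulated as "additional LC-1-sensitive uptake", with no transporter named. Both outcomes will be reported for every animal, regardless of agreement.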